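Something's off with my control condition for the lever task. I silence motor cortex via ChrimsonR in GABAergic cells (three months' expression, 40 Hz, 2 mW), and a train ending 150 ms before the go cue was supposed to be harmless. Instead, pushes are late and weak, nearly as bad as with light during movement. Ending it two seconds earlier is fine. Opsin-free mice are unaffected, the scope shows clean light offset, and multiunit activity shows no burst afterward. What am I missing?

The cortex probably hasn't recovered 150 ms after the light ends, and your 40 Hz train is the likeliest reason. The scope shows that the light is off, and the missing burst argues against rebound, but neither shows that firing is back to normal. ChrimsonR closes within tens of milliseconds, yet strongly driven interneurons can leave inhibition lasting much longer. With strong expression, 10 Hz can be enough to silence motor cortex, so faster trains may only delay recovery.

The other serious possibility is that firing returns promptly but you've erased the preparatory state, which takes time to rebuild. Late, weak pushes fit that too, especially if the cue is predictable. In that case your control has found a real effect on preparation.

Your existing recordings may separate these. Align to light offset, use 10 to 20 ms bins, and compare against no-light trials at the same time relative to the cue, since the normal trace may be ramping above baseline. Use sorted broad-spiking units if possible, because interneuron spikes can hide suppression in multiunit activity. Rates still low at the cue point to lingering inhibition. Normal overall rates with an abnormal pattern across units point to disrupted preparation. Trains delivered at rest help too, as they show recovery without a movement being planned.

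Next session, record with 2 ms, 2 mW pulses at 5, 10, 20 and 40 Hz, since the rate needed varies between preparations. Keep the lowest that silences nearly completely, including between pulses. Then interleave gaps of 150, 300, 600, 1,000 and 2,000 ms, keeping train length fixed and light on about a quarter of trials. If recovery is still slow, try 0.5 and 1 mW and a shorter train. If a gentler setting still silences during the light but removes the deficit at 150 ms, you were overdriving the interneurons, and should use that setting for the movement trials too. I wouldn't rely on an offset ramp, which mainly addresses rebound.

If the deficit persists, use the shortest gap at which both firing and behavior are normal, with your two-second condition as the fallback, and report the recovery curve. Also check whether your during-movement trains begin before the push. If so, trigger them on lever movement to separate execution from preparation.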